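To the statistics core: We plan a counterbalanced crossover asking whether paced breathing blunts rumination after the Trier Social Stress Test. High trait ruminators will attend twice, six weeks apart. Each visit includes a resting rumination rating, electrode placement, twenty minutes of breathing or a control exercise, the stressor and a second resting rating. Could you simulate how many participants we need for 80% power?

Any number we give you depends on what the challenge does the second time, and biological responses often fail to hold up under further exposure. Cold, short days suppress egg development in young fruit flies, for example, but weeks later yolk returns in the same cold, probably as dormancy weakens.

Your stressor may similarly stay constant while its effect ebbs, so simulating two equal responses would leave you underpowered. For this test the loss is unusually steep. Expect reliable increases over the early baseline in about 40% at first and only around 2% on return, despite rising heart rate and distress.

We will therefore include zero and negative second-visit changes, and also cost a single-exposure design with parallel groups, which we prefer. Please add a rumination rating immediately before the stressor. A third of returners may end reliably below their resting score, but the fall can precede the stress. Prespecify checking both baselines at each visit before judging the induction failed or reversed.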